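A microbiologist would naturally assume that diluting starter cultures to one density makes them interchangeable. But Acinetobacter grown without shaking goes on to form much more biofilm than its shaken counterpart, probably because chemical signals have primed it to stick. More generally, how a sample was raised can govern what a standard assay reveals.

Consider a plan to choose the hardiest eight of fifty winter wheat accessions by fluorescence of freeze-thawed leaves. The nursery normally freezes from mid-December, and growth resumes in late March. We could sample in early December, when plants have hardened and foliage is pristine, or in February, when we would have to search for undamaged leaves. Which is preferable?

The options share a test but differ in what precedes it, and conditioning of that kind travels with the sample. The nursery serves as the starter flask, and the freezer as the biofilm assay. Choosing the tidier material could thus mean a less informative ranking, and the wrong eight accessions.

The bacteria can't tell us which date wins, but for wheat it is February. Expect correlations with survival of roughly 0.4–0.7, against about 0.5 at best early in winter. Leaf membranes may need natural freezing before they represent the plant, although that remains unproven.

Wait through weeks of frost, then find about ten undamaged leaves per accession. After freezing and thawing, calculate reaction-center density, trapping and electron transport per cross-section. Select for high values, provided that all three correlate negatively with dissipation across accessions. If they don't, repeat the collection later, before growth resumes.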